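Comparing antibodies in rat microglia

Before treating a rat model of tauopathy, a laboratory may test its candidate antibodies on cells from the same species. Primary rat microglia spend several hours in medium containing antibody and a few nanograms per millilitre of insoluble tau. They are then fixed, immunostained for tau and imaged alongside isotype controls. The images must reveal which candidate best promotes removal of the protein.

The customary analysis rewards the brightest cells, but overlooks whatever they have already digested. In mouse microglia, IgG1 that engages Fcγ receptors can leave roughly half the control staining. Without that engagement, complexes still accumulate but clear poorly, and staining can reach twice control. Brightness can therefore reverse the ranking.

Instead, divide each candidate's background-corrected tau spot area per viable cell by its isotype's value to obtain R, and rank by 1 − R. Rat cells may behave differently, so first confirm that an effectorless version of a tau-lowering candidate restores staining.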